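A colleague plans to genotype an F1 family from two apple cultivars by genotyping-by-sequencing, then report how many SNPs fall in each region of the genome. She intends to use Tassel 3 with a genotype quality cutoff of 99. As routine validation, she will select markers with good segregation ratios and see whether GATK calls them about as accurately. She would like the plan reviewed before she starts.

These data arise when a caller turns short reads from beside restriction sites into genotypes. Most sequenced positions are identical throughout a family, and a few false heterozygotes at any of them are enough to create a SNP. Her regional totals would include such sites, while her validation would exclude them.

That omission matters in cassava. There, Tassel 3 at a genotype quality (GQ) of 99 can report around 30 times more spurious SNPs than GATK 3.4 at 20, with a different aligner for each, although accuracy at segregating markers is similar. Whether apple shows the same gap is unknown, so she should check her own family.

1. Run both callers on the same reads. Exclude unrelated trees, repeats and sites fixed for the non-reference allele.
2. Apply a series of GQ cutoffs, each time keeping sites called in at least about 80% of trees.
3. Calculate each site's minor allele frequency (MAF) and Ho, which is heterozygotes divided by called trees. Do not filter on MAF.
4. Treat Ho below 0.2 as AA×AA, and count calls with the minor allele. This is the crucial addition to her plan.
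5. For Ho of 0.2–0.8, count minor-allele homozygotes where MAF is 0.37 or less (AA×Aa), and homozygous parents where it is higher (Aa×Aa).
6. Treat Ho above 0.8 as AA×aa, and count homozygous offspring.
7. Compare each class at cutoffs giving equal numbers of calls in the two middle classes, because GQ scales are not interchangeable.

These counts overlook mistakes that obey Mendelian rules and have yet to be validated with independent genotypes.

She can begin by counting low-Ho SNPs on one chromosome. If both callers give few relative to segregating SNPs, the other classes should decide. If both give many, she should discard those sites. If Tassel gives several times more, she should discard them, or switch callers and recount, before reporting any totals.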